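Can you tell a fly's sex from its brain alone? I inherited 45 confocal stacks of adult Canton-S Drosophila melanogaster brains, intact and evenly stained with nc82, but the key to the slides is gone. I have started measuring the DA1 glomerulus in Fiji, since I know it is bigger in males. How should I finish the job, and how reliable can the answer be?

Male brains have several protocerebral regions that together are about 40% bigger than in females, enough to recognize while scrolling through a raw stack. With practice and staining like yours, they allow essentially 100% accuracy. DA1 is better known but less decisive. These regions were long overlooked because they do not follow standard compartment boundaries.

Borrow labeled stacks of both sexes and compare slices at the same level, in this order:

1. Locate the mushroom body peduncle. The ring of neuropil around it is broader in males.
2. Look dorsal to the central complex, where males have a heavier arch.
3. Trace the arch outward to the ring. This lateral junction is larger in males.
4. Look for enlargement at the dorsal midline, around the pars intercerebralis.

Keep your DA1 measurements as corroboration only. Near-perfect scoring has been reported from just one lab and cannot be assumed for beginners, so have someone quiz you on unseen brains of known sex. Once you rarely miss, go through your 45.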